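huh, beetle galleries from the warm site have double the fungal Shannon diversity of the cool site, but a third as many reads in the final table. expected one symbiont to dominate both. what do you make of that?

My first suspicion is that the warm site's symbiont is missing from the table, since losing a dominant fungus would both cut reads and raise Shannon diversity.

Compare read counts at each processing step. If the sites start out similar, BLAST the commonest discarded sequences and check the quality plots. Some fungi's ITS2 reads collapse in quality midway and fail filtering or merging, so if you see that, trim before filtering (Trimmomatic, SLIDINGWINDOW:5:20). Otherwise rerun with forward reads only, which should recover a symbiont whose amplicon is too long to merge.

If the warm samples started low, suspect poor amplification or little fungal material, either of which magnifies background taxa. Raffaelea and its relatives often amplify badly with ITS primers, so try LSU or culturing, and check your blanks.

The difference could also be real, because warm galleries may be further along or abandoned, letting other fungi in. Compare only those with live brood, at equal read depth, before crediting temperature.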